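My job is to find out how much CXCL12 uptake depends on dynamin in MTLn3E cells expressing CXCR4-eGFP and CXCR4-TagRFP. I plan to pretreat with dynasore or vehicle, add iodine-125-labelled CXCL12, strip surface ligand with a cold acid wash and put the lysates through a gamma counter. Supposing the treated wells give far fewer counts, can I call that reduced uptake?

Dynasore alongside these two tags makes me pause. When such cells are fixed and mounted, the treatment adds diffuse green and red fluorescence and brings the apparent donor lifetime down to about a third, which passes for strong FRET. For a lifetime experiment I would choose another way to block dynamin.

But what reaches my detector? A gamma counter registers the decay of iodine-125. Nothing illuminates the sample, and the tags play no part in the readout. Added fluorescence cannot contribute any counts, so it gives me no reason to change inhibitor or prepare optical blanks.

What I need are the ordinary uptake controls. I will subtract nonspecific counts from wells containing excess unlabelled ligand, keep some wells on ice to check the acid strip, and normalise to cell protein. Dividing specific acid-resistant counts under dynasore by those under vehicle then gives the fraction of uptake remaining.

I will go ahead with dynasore and read lower specific internal counts as reduced uptake.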